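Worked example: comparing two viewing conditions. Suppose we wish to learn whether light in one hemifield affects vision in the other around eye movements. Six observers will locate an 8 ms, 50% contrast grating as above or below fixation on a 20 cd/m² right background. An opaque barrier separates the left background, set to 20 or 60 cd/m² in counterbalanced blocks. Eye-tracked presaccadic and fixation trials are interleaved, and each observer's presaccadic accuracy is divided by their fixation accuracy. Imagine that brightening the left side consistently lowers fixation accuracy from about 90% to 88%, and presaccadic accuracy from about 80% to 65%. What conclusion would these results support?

Your presaccadic-to-fixation ratio falls from about 0.89 to 0.74 when the left side brightens. Before interpreting that, I would check whether high fixation accuracy could be hiding an equally large loss of sensitivity, since percentage correct flattens near its ceiling.

For a two-choice task, sensitivity is proportional to the z-score of accuracy. Fixation goes from about 1.28 to 1.17, a loss of 8%, whereas presaccadic performance goes from 0.84 to 0.39, a loss of about 54%. The same proportional loss during fixation would have lowered accuracy to roughly 72%, and the same absolute loss to roughly 80%. Both are well below your 88%. For 90% to be a plateau set by lapses, observers would have to guess blindly on about a fifth of trials, which is implausible for attentive observers in a simple task. A ceiling is therefore an unlikely explanation.

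Brightening the left side could also constrict the pupils or scatter some light within the eye, despite the barrier. However, those changes apply to both interleaved trial types, and the small fixation loss shows that their general cost is modest. They would not readily produce a presaccadic loss several times larger.

The results support the conclusion that a brighter background in one hemifield impairs vision in the other much more just before a saccade than during fixation. In other words, remote luminance strengthens presaccadic suppression under these conditions, with the target's own background held constant. The difference survives conversion from accuracy to sensitivity, although it does not identify where in the visual pathway the interaction occurs.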